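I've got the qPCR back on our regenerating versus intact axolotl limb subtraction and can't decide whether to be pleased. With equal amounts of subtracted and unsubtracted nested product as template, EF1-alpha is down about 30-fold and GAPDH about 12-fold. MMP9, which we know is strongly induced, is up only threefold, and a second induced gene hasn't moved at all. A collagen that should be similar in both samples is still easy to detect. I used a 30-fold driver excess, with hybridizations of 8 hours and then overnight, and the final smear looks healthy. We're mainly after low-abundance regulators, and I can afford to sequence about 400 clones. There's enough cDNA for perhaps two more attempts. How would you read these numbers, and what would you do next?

Be moderately pleased. The subtraction worked, but the numbers don't yet justify sequencing 400 random clones. A 30-fold drop is respectable and 12-fold is modest. SSH also equalizes abundance, so an abundant induced transcript like MMP9 may gain little, and an abundant collagen can remain detectable. The unmoved gene is more concerning, although it may simply be weakly induced or on a poorly recovered fragment.

Before spending cDNA, check that your amplicons contain no RsaI sites, measure collagen's actual fold depletion, and assay two or three rare induced transcripts. Those best represent your targets, and roughly tenfold enrichment would persuade me to proceed.

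In that case, array about 1,000 clones and probe duplicate filters with forward and reverse subtracted cDNA, with adapters removed. The reverse subtraction is a good use of one attempt, and subtracted probes detect rare transcripts that ordinary cDNA probes miss. Sequence 48 to 96 forward-specific clones first, continue while new genes keep appearing, and validate in independent limbs.

If rare targets aren't enriched, confirm that at least a quarter of the tester carries adapters, then repeat with about 60-fold driver, accepting some loss of modestly induced genes. For fuller subtraction, run the first hybridization for about 45 hours in 5% PEG, then raise PEG to 15% for a 24-hour second. Without that increase, the few remaining single strands barely anneal and you may get no library, so keep to 8 hours if you can't raise it. The gain in your tissue is uncertain, so compare with your current library by qPCR.

If rare targets are enriched but most clones are background, try mirror orientation selection. Also price RNA-seq, which may cost no more than 400 Sanger reads.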